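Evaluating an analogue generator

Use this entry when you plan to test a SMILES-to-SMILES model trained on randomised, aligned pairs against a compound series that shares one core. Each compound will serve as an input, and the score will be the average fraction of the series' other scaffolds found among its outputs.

1. Shuffle atom order until each SMILES opens with the whole core. For ANNalog on shared-core orexin-2 antagonists, this recovers roughly two to four times as many scaffolds as canonical input.
2. Force those tokens as the decoder's prefix, leaving variable sites free, because recall rises further.
3. Sample 5,000 outputs per input, because fewer recover less.
4. Check other models or very different series against canonical input, since gains may differ. Canonical-only models should keep canonical strings.
5. Otherwise, report the forced-core score.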